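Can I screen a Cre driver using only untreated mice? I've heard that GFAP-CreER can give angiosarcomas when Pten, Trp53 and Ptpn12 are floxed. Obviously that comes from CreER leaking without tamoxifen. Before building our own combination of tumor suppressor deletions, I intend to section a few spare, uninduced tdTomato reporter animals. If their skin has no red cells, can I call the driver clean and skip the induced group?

No. Those tumors arise because that particular line is active in rare endothelial cells, where losing all three genes is sufficient for angiosarcoma. This does not require any leak. A cell that expresses CreER could stay unlabeled until you give tamoxifen, and your shortcut would miss it.

Dose reporter mice exactly as you will dose the tumor cohort, and process uninduced and Cre-negative animals with them. Co-stain for CD31 in your target organ and several skin sites from each mouse. Pick out vessels first, then inspect them for tdTomato, using confocal stacks to exclude neighboring cells. Endothelial signal absent from Cre-negative mice means the driver reaches that lineage. Your untreated animals tell you whether it also recombines there without the drug.

An uneventful older cross is no substitute either. In the line you heard about, Pten/Trp53 loss produces no cutaneous vascular lesions, whereas also removing Ptpn12 produces angiosarcoma in nearly every mouse.

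Keep the induced group. If any endothelium recombines, add skin inspections and a necropsy search for internal tumors to your protocol.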